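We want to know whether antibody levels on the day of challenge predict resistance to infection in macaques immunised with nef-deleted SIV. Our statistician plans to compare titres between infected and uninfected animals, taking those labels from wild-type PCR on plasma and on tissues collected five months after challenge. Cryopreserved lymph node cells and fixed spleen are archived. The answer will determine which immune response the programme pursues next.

Blocked infection and controlled infection can both yield negative PCR, so your "uninfected" group may mix them and distort the correlation. Only the second involves cells making wild-type Nef, which can leave antigen and memory T cells. It follows that you should stain spleen for wild-type Nef and test node cells against Nef peptides absent from the vaccine. Then compare titres across three groups: overtly infected, reproducible traces only, and wholly negative. Because these markers are poorly validated, check them in unchallenged vaccinees and see whether reassigning the middle group changes your conclusion.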